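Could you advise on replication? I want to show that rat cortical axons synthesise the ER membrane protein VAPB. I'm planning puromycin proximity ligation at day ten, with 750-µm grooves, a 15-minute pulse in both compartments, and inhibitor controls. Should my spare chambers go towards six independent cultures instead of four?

Before adding cultures, notice that you're locating production with a tag that can move. Such tags make receiving regions look active, just as a fluorescent reporter leaking between root cells suggests expression in silent neighbours. Your cell bodies could supply axonal puncta, and more replicates would only sharpen an overestimate.

Soma-only puromycin can give axonal signal across 750 µm within 15 minutes, though the mechanism is unknown and VAPB needs its own check. Spend the spares on three conditions per culture: axon-only puromycin, soma-only puromycin, and axon-only puromycin after inhibitor. Keep the treated side's volume lower and fix straight away. Image both compartments, requiring blank cell bodies after axonal labelling and counting axonal crossover after somatic labelling.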